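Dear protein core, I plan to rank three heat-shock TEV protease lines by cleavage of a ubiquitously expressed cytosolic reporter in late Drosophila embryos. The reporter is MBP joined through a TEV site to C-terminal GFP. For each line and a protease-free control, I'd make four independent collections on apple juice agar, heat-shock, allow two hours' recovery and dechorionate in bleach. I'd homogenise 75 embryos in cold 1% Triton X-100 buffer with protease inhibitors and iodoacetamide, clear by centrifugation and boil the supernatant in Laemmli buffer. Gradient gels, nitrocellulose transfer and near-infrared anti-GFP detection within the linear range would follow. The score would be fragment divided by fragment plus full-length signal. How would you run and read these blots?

The blot reports all the cleavage that happened before boiling, so we first need to know whether it happened in the embryo or in the tube. TEV protease works in the cold, tolerates Triton and resists many standard inhibitors. Cutting after lysis could therefore inflate our scores while the protease-free control looked perfect. However, TEV depends on a catalytic cysteine, and iodoacetamide is present from homogenisation to alkylate it. With dilution and chilling also slowing the reaction, little risk remains.

Next, we could lose one species preferentially. Discarding the pellet would matter for a membrane-bound or cytoskeletal substrate, but MBP-GFP and free GFP should both be soluble. At roughly 70 and 27 kDa, they will separate well on a gradient gel. They may transfer with different efficiencies, but a consistent bias changes the absolute fractions without changing their order. Both carry the same GFP epitopes, boiling should unfold them, and detection is within the linear range.

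What about the embryos themselves? Endogenous proteases could clip the linker and leave stable GFP, but the heat-shocked, protease-free control would show that. New reporter made during recovery and differences in fragment stability also affect the ratio, although the reporter and timing are shared across lines. A leaky line could accumulate some fragment before heat shock. That would matter for a claim about tight induction, but it is still real cleavage in the embryo, which is what we are ranking. If every line approaches complete cleavage, we will see that directly and call them tied at this time point.

I would run the blots as planned, calculate the fraction within each lane and compare the lines with the protease-free baseline. We should read the score as relative cleavage accumulated by two hours after heat shock. I am fairly confident that the risk of a handling artefact reordering clearly separated lines is low.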